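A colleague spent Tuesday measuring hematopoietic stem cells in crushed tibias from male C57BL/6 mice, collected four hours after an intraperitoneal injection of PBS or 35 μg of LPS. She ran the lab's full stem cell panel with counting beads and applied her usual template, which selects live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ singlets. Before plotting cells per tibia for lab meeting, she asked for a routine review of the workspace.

Remove CD201 from the stem cell definition and take the count from its parent, the CD48⁻ CD150⁺ gate, in every mouse. Surface CD201 drops sharply by four hours after LPS, so the template's last step rejects stem cells that are still in the tibia.

The error is multiplicative. The reported LPS-to-PBS ratio equals the parent gate's ratio multiplied by (CD201⁺ fraction after LPS ÷ CD201⁺ fraction after PBS). Applying one template to both groups does not cancel it, because only one group has lost the marker.

The existing files are sufficient for the recount. Divide parent gate events by bead events, multiply by beads added, and divide by the fraction of the tibia's marrow stained. Plot CD201 intensity and the positive and negative subsets alongside. If the negative subset gains what the positive subset loses, describe a change in phenotype.

The parent gate's stability rests on little evidence, although it covers this dose, strain and time. She should confirm that Sca-1 and c-Kit look similar between groups.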